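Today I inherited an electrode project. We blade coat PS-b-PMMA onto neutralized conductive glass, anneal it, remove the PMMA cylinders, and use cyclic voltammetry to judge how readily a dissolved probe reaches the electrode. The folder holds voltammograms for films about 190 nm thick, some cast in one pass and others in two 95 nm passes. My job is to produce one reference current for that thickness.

Before averaging, I should ask whether these are really replicates. Current depends on pores reaching the electrode, which depends on cylinder orientation. With two coats, domains can apparently develop within each layer faster than chains cross between them. The resulting orientation may persist through annealing, so a pooled mean could describe neither kind of electrode.

I will therefore split the records by number of passes and check whether the second pass added roughly its full thickness. Next I need to see how 95 nm orders alone. Upright cylinders would lead me to expect two upright arrays that meet and fuse, giving more open paths than a randomly oriented thick coat. I cannot assume an improvement, since stacking can also favor horizontal cylinders in some compositions.

The orientation evidence is qualitative, and current is an indirect readout. I will quench both film types after roughly 5, 60, 300 and 1200 seconds of heating, infiltrate the PMMA with metal oxide, strip the polymer and inspect fractured edges. If the structures stay different, each recipe gets its own reference current.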